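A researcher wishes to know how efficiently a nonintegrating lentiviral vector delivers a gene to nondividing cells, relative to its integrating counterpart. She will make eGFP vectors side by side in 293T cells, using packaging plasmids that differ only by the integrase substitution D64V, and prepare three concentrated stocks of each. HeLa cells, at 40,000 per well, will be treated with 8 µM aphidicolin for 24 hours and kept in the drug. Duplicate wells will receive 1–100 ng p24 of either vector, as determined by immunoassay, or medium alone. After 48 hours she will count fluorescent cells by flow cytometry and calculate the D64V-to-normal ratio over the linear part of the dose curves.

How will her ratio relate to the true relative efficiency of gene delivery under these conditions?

The p24 assay measures capsid, so it matches doses by physical particles. D64V disables integration while leaving assembly, entry, reverse transcription and nuclear import essentially intact. The unintegrated DNA can express eGFP, and arrested cells do not dilute it.

Equal p24 might contain unequal numbers of functional vectors, but any deficit caused by the mutation is part of the efficiency she wants to measure. Accidental differences in stock quality are limited by parallel production and will show in the spread among three preparations.

Her ratio, taken below saturation, should therefore fairly estimate the true relative efficiency per particle of producing eGFP-expressing cells in arrested HeLa cultures at 48 hours.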